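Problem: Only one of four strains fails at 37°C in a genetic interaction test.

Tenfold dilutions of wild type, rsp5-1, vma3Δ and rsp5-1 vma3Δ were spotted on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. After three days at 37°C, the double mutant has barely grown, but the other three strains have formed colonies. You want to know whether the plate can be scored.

This pattern is expected. Although RSP5 is essential, pH 5 buffered medium suppresses the temperature sensitivity of rsp5-1, so the severe defect appears in the double mutant. Before discarding anything, spot rsp5-1 and wild type on buffered and unbuffered YEPD at 25°C and 37°C. Mutant growth at 37°C only with buffer indicates suppression. If it grows on both media, check the strain and incubator. Then score the original plate, expressing each strain's fitness relative to wild type. A double mutant well below the product of the two singles indicates a negative interaction.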